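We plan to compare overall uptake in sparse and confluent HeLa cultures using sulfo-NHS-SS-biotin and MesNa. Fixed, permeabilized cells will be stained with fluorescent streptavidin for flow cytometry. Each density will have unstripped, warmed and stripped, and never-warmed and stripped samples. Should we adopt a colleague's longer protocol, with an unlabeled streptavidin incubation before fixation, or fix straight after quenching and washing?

Whenever the inside is defined by clearing the outside, anything left behind inflates it. Your colleague's incubation hides surface biotin that survives MesNa, which in proteomics can reach the beads and get individual proteins falsely named as cargo.

To mislead you, that leftover would have to go unaccounted for. You want one bulk fluorescence value per culture, and your never-warmed tubes already measure the background in that value. Labs see mixed residuals, from under 0.1% to about 2%, so read your own from those tubes. For bulk flow cytometry, subtraction is sufficient.

Take the shorter route and fix after quenching and washing. At each density, subtract the never-warmed, stripped signal from the warmed, stripped signal, and express the difference as a fraction of the unstripped total.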